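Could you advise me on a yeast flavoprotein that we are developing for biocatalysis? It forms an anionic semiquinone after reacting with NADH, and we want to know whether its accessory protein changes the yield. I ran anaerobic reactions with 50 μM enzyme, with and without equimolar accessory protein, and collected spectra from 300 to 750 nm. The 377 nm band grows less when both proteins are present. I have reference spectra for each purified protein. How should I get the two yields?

Take both yields from electron paramagnetic resonance (EPR). A bound partner can weaken the semiquinone's absorbance even while causing more of it to form. Fitting handles the overlapping changes from NADH consumption and hydroquinone formation, but your references cannot describe a spectrum altered by binding. You could mistake a helpful protein for an inhibitor.

1. Titrate the enzyme anaerobically with dithionite, stopping when the 377 nm peak is highest.

2. Add the accessory protein at your working concentrations, with no more reductant. Compare the spectrum with the sum of the separate spectra, corrected for dilution, and time the change by stopped flow. A fast drop without reduction of the accessory protein points to binding. Confirm by EPR that the radical survived.

3. Make semiquinone standards covering about 5–80 μM. Record them frozen under identical, nonsaturating conditions, and plot double integral against concentration. This assumes one radical per protein, so use an independent spin standard if conversion is incomplete.

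4. Freeze matched reaction endpoints with and without the accessory protein, and read both against the calibration. This is the comparison that answers your question. Run resting enzyme for background, and exclude signals much narrower than the 13–15 G expected of an anionic semiquinone.

5. Check the balance at the hydroquinone–NAD⁺ charge-transfer band near 650 nm. If all the enzyme first forms that complex and each decay gives two semiquinones, radical concentration equals 2 × fractional decay × enzyme concentration. Other electron acceptors alter this relation.

Take even a slight drop seriously. The concentration error is ΔA/(Δε × path length), so with a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹, losing 0.06 over 1 cm conceals 10 μM.

The evidence for this behavior comes from one protein pair, so your effects may differ in size or direction. If mixed and summed spectra agree for the relevant redox states, go ahead with ordinary fitting. Endpoint EPR will not give you rates.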